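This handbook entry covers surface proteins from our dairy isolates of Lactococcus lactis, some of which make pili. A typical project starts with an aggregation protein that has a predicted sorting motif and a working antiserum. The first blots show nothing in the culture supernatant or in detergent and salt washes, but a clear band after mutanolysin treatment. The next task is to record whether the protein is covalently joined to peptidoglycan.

Run a sortase-null or sorting-motif control before recording any protein as anchored. The starting pattern can occur without sortase, so it establishes only tight wall association.

1. Grow the parent beside a motif mutant or a strain lacking every sortase, because a pilus sortase may remain active in a single knockout. Include a target deletion to verify the antiserum.
2. Save the medium, since unanchored protein may escape there.
3. Treat separate aliquots with 0.5% SDS (25 °C, 90 minutes), 1 M LiCl (42 °C, one hour), buffer, and mutanolysin in 0.5 M sucrose with protease inhibitors. The two washes release different proteins.
4. Match loads by optical density multiplied by culture volume so that lanes are comparable. Probe a known non-covalent binder to prove that the washes worked.
5. Compare every fraction. A shift into the mutant's medium or washes supports sortase-dependent or motif-dependent anchoring, even if the digest band stays strong.
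6. If the strains match, fractionation is inconclusive. Test retention on purified walls boiled in SDS, or identify the peptidoglycan-linked peptide by mass spectrometry. Only chemical analysis shows the bond directly.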